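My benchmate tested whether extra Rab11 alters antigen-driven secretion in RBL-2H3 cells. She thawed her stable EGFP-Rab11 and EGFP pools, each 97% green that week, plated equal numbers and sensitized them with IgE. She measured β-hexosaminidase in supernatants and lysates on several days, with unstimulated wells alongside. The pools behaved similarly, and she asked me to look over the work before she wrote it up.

The usual first step is to compare fractional release between pools across days, and she should do exactly that. Whole-well assays understate effects when many cells lack the construct, as often happens after transient electroporation. In that setting, G418 from 24 to 48 hours can enrich cells carrying a resistance plasmid. Her stable pools are already 97% positive, leaving almost nothing to remove. She should report the difference with its confidence interval, together with spontaneous release, and needs no further enrichment.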